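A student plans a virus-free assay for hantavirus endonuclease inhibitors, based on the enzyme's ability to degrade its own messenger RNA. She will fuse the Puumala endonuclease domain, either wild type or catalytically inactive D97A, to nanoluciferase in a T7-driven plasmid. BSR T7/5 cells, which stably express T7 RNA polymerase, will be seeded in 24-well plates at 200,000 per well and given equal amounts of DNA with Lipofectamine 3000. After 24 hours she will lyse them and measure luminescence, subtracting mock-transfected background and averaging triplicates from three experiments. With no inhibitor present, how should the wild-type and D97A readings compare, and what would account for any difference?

I start with what each cell makes. T7 polymerase should transcribe both plasmids equally in the cytoplasm, and translation yields an endonuclease joined to nanoluciferase. The wild-type enzyme can then cut RNA, including its own message, so it limits its own production. D97A disrupts metal binding at the active site, allowing that message to persist and the fusion to accumulate.

My main question is whether the wild type could look dim simply because it also cuts host RNA and kills cells. It has no particular reason to spare host transcripts, so some damage is plausible. But for death alone to explain, say, a tenfold difference, roughly nine in ten expressing cells would have to be lost within 24 hours. The enzyme's negative feedback keeps its abundance low, which makes that unlikely. Moreover, activity sufficient to destroy host messages would also be destroying the reporter message in the same cytoplasm. Any host shutoff would add to the difference and would itself depend on catalysis, so a true inhibitor should relieve both effects.

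I also wonder whether the substitution could change protein stability. It might do so modestly, but a single active-site change is unlikely to stabilise the fusion enough to rival the effect of abolishing RNA cleavage. If it destabilised the protein, it would narrow the gap.

I therefore expect D97A to give much more luminescence than wild type, as a rough estimate severalfold to tens of times more, with wild type probably still above mock background. The main cause is endonuclease-dependent loss of the fusion's mRNA, possibly with a contribution from broader suppression of host expression. That gap provides the assay window: an effective inhibitor should raise the wild-type reading towards D97A while leaving D97A largely unchanged.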